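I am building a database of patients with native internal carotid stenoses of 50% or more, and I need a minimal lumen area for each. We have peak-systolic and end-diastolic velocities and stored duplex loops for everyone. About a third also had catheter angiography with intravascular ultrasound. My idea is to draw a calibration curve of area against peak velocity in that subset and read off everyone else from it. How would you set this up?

Add lesion length before you calibrate. From about 7 mm, longer stenoses tend to give higher velocities through the same area, despite what resistance arguments predict. A velocity-only curve would make your long lesions look too tight.

1. Set aside near-occlusions, heavily calcified lesions and patients with contralateral stenosis of 50% or more.

2. Measure total length L in millimetres, in diastole, in the view where it looks longest. Include the whole narrowing. Duplex length is an unvalidated substitute for angiographic length, so compare two observers' readings.

3. Take the highest peak-systolic (PSV) and end-diastolic (EDV) velocities in m/s, and calculate area in mm² both ways:

   A = 0.31 × L/(PSV − 2.02)

   A = 0.12 × L/(EDV − 0.63)

   A PSV of 3.0 m/s implies about 3 mm² for a 10 mm lesion but nearly 6 mm² for an 18 mm one.

4. Remeasure when the two answers differ markedly. The formulas need PSV above 2.02 and EDV above 0.63 and are unstable near those values, so expect to lose a quarter or more of your lesions. Reject any area larger than the normal distal lumen.

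5. Flag lesions under about 7 mm, where length has no apparent effect.

6. Refit velocity against L/A in your catheter subset and retest that cutoff. Use intravascular ultrasound for area, since assuming a circle from angiographic diameter can roughly halve it. Use angiography for length, since the probe slides with each heartbeat.

7. In patients withheld from fitting, confirm that this beats your velocity-only curve and that errors no longer drift with length.

That last check matters because other laboratories' results are mixed and the mechanism is unproven. Individual areas will remain rough and should never settle treatment alone.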